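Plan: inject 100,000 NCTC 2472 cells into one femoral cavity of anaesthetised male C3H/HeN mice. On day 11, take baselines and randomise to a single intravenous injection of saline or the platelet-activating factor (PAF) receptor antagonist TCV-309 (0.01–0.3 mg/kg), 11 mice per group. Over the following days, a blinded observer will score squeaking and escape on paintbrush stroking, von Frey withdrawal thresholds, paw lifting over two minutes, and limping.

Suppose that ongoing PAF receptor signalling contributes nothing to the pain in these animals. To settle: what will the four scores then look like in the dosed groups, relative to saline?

TCV-309 occupies the PAF receptor and stops PAF from activating it, so it can relieve only the pain that this signalling sustains. Other drivers, such as bone destruction, local acidity and nerve injury, carry on.

All four scores depend on the mouse moving or reacting, so sedation or weakness could imitate relief. However, that would require a selective antagonist, given once at no more than 0.3 mg/kg (roughly 8 μg per mouse), to depress behaviour through another target for days. That is unlikely, particularly for a permanently charged molecule that should enter the brain poorly. Restraint and injection are shared with the saline group.

The dosed groups should therefore look like saline on all four scores. Brushing will provoke as much squeaking and escape, von Frey thresholds will stay equally low, and paw lifting and limping will be just as pronounced. Any worsening as the tumours grow will occur in parallel, with ordinary scatter between groups of 11 and no consistent trend with dose.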